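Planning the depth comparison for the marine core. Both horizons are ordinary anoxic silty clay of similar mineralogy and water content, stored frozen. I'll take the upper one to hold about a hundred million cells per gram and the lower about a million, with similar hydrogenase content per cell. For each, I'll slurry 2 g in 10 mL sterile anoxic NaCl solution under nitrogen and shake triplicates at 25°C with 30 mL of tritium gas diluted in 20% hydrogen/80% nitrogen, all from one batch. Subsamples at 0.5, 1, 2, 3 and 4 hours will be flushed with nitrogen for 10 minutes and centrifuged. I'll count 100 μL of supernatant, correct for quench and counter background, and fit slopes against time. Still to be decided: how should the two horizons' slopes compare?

Let's start with what we count, which is tritium that stays in the liquid after flushing. Hydrogenase transfers it from hydrogen into water, and with the same gas, sediment mass and temperature, that rate should follow the amount of active enzyme.

What would we see with no enzyme? Residual dissolved gas and any tritiated water in the gas batch would give counts. But flushing strips nearly all the hydrogen, and contaminating water should enter the slurry early, so these mainly raise the intercept. A false slope needs continuing abiotic exchange. If that equalled the lower horizon's biological rate, our hundredfold ratio would fall to about fiftyfold. However, hydrogen exchanges extremely slowly with water at 25°C without a catalyst, and ordinary silty clay is a poor one. We would expect a nearly flat line, which a killed slurry could confirm.

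Could gas transfer cap the upper slope? We have roughly 1.5 μmol of hydrogen dissolved, and shaking should replenish that many times an hour. Allowing a rough 1 fmol per cell per hour, our 200 million cells would turn over only 0.2 μmol an hour. That is comfortably below the supply, and tiny beside the roughly 250 μmol in the headspace.

So we should expect approximately linear time courses, with the upper horizon's slope about 100 times the lower's. We should leave the intercepts free when fitting, and expect the shallow slope to contribute most of the uncertainty in the ratio.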